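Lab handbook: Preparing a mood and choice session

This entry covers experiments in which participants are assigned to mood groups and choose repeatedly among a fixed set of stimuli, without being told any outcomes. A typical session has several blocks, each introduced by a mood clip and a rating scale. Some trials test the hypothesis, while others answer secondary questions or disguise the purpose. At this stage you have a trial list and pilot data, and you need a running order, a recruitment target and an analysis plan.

Put the critical trials in the first block, directly after the first induction. Dividing them evenly over three blocks may cost a third to a half of the effect, because new clips can keep moving ratings while their influence on choices fades.

1. **Fill the first block by priority.** Admit only critical trials and indispensable fillers, with any overflow opening block two. Secondary trials go later, where they will probably understate mood effects.

2. **Calculate the cost of alternatives.** The pooled effect relative to block one is R = Σ w_b × λ^(b−1), where w_b is block b's share of critical trials and λ is the fraction retained per block. Recruitment scales roughly as 1/R². Try λ = 0.7 and 0.45, for which equal thirds need about twice and three times the participants.

3. **Make later trials earn their place.** They reduce noise but dilute the contrast. Choose the schedule maximizing R/√(τ² + p(1−p)/n), where n counts critical trials, p is the pilot's mean choice proportion, and τ² is the within-group variance of true proportions.

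4. **Preregister the first-block contrast as primary.** If critical trials span blocks, counterbalance items so that content is not confused with timing. Fit a mixed-effects logistic regression with group, block and their interaction, coding the first block as zero so that the group term estimates the initial effect. In computational models, multiply the mood effect by λ^(b−1) and compare against λ = 1.

5. **Plot choice differences by block and by position within blocks.** Ratings cannot show that the behavioral effect lasted.

The evidence for this decline is limited and its cause is unknown, so check it in your pilot, especially with blocks longer than about 30 trials. Spread the trials if the pilot effect is stable or the time course is your question. Tasks with feedback may behave differently.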